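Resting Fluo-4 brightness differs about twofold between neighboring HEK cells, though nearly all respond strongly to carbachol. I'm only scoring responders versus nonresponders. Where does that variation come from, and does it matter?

Most of that variation is probably dye loading, and it doesn't matter for scoring responders. A twofold spread is normal with Fluo-4 AM, and strong carbachol responses in nearly every cell suggest that the assay is working well.

Fluo-4 brightness reflects the amount of dye as well as calcium, so neighbors differ for a few ordinary reasons:

- Cells take up, cleave and export the dye at different rates.
- Rounder cells put more dye in the light path than flat ones, especially in widefield imaging.
- Resting calcium varies somewhat, although Fluo-4 brightness alone can't separate that from loading.

Subtract the background from a cell-free area, then express each trace as ΔF/F0 using that cell's own 20 to 30 seconds of baseline. This largely cancels differences in loading and thickness. A reasonable starting rule is to count a responder when it exceeds both five baseline standard deviations and a ΔF/F0 of 0.2 for three consecutive frames. Check the rule against a buffer-only addition, since pipetting itself can trigger HEK cells, and then keep it fixed.

Draw your regions on the baseline or transmitted-light image so that you don't overlook silent cells. If the few nonresponders matter, finish with about 5 µM ionomycin and exclude any that fail to brighten, as they couldn't have reported a response. Otherwise, carry on as you are.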